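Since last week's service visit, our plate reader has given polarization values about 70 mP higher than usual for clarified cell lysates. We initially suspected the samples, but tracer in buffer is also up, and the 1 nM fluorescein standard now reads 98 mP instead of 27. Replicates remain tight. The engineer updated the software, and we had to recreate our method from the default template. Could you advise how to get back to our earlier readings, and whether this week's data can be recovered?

The new method has most likely reset your G factor, which balances the two detection channels. If so, this week's data are recoverable.

1. Compare the method with an old results file, checking G, gains, filters and blank subtraction. Restore any differences, starting with the optics and gains, since these affect G.
2. Read fresh 1 nM fluorescein and a buffer blank at your usual temperature, and calibrate to 27 mP. If G multiplies the perpendicular channel, expect it to rise about 1.15-fold at this week's settings.
3. Confirm that free tracer and a bound control both match their historical values. If only the standard does, ask the engineer to check the polarizers and alignment.

To recover the data, export the raw intensities, subtract blanks from each channel and calculate mP = 1000 × (parallel − G × perpendicular)/(parallel + G × perpendicular). Use a G measured with this week's settings, so save a copy of that method before editing it.

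If you only have mP values, use corrected mP = (observed − 71.2)/(1 − 0.0000712 × observed), provided the gains stayed fixed and your controls come back correctly. Simply subtracting 71 becomes less accurate at higher polarization.

Including fluorescein on each plate will catch this quickly next time.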